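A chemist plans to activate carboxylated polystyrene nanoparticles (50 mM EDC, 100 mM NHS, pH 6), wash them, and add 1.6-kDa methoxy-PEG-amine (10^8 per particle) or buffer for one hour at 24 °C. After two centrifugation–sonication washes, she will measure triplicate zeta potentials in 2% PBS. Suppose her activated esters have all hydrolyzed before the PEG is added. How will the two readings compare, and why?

Hydrolysis of an NHS ester regenerates the original carboxyl group. With free EDC washed away, PEG-amine has nothing activated to react with, and an amine and a carboxylate will not form an amide in water in an hour at 24 °C. Any difference between the samples must therefore come from something noncovalent.

The main candidate is adsorption. Protonated PEG-amine can pair with surface carboxylates, and its backbone has some affinity for exposed polystyrene. The excess of 10^8 chains per particle favors contact during incubation, but mimicking a grafted coat requires a substantial layer to survive two washes, sonication and dilution. A short, highly soluble chain with one cationic end is poorly anchored, and buffer cations compete for its sites. In 2% PBS, the ionic strength is roughly 3 mM and the screening length roughly 5 nm, so a few residual chains lying flat would barely alter the potential at the slipping plane. A shift of a few millivolts is plausible, but a large move toward neutrality is unlikely.

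EDC can also leave N-acylurea groups that remove some negative charge, while centrifugation and sonication can strip stock surfactant or leave small aggregates. Both samples receive the same activation and washing, however, so these effects could move both away from untreated stock without separating them. The dilute PBS keeps the carboxyl groups ionized and provides too little salt to promote much aggregation.

The two readings should be about the same and both strongly negative, as a rough estimate around −40 to −60 mV depending on the particle stock. The PEG-treated sample may be marginally less negative. Both surfaces are essentially carboxylated polystyrene again, and the marked shift toward zero expected from covalent PEG attachment will be absent, correctly indicating that coupling failed.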